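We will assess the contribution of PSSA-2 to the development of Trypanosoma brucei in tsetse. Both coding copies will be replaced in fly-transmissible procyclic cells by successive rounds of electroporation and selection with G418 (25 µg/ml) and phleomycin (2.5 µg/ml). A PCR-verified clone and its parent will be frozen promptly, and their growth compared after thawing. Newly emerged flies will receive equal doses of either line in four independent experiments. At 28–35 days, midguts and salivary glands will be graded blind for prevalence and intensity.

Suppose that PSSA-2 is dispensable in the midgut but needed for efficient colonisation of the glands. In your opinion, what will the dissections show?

If I imagine these dissections misleading me despite correct PCR and normal growth, the unseen step is most likely the derivation of the clone. An unrelated mutation, or loss of transmissibility during two rounds of selection, could impair gland colonisation without affecting culture growth. All four experiments would repeat that defect, because they use the same clone.

How likely is that here? The change would have to appreciably affect development in the fly, and most incidental mutations won't. Prolonged culture can erode transmissibility, but starting with transmissible cells and freezing promptly limits that exposure. Moreover, under your supposition, a second gland defect would only deepen the expected difference. To overturn the pattern, it would have to impair midgut infection or compensate for the deletion, and both seem unlikely.

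I also wonder whether the parent could infect too few glands to reveal a difference. Gland infections are usually a minority outcome, but newly emerged flies and 28–35 days of development favour their detection.

I therefore expect similar midgut prevalence and intensity in both lines, with fewer and probably lighter gland infections in the knockout, including among midgut-positive flies. Some positive glands would be compatible with reduced efficiency. Restoring PSSA-2 would strengthen the causal attribution, but my prediction stands without it.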